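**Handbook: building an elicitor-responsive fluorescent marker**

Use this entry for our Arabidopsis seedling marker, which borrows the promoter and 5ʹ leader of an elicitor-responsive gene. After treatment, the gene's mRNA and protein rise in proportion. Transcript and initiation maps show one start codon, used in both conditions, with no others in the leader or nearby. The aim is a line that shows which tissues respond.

A hasty redesign would add a decoy start and could suppress the wanted signal. Strong context, about 15 spacer nucleotides and a frameshift address leak in leaders that switch between neighboring starts. This gene uses only one, so clone normally.

1. Keep the promoter and leader intact, because the response follows transcript abundance.
2. Begin the fluorescent protein at the native start, because ribosomes use it in both conditions.
3. Measure fluorescence and mRNA in mock and elicited seedlings, because both should rise if the marker follows the gene.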